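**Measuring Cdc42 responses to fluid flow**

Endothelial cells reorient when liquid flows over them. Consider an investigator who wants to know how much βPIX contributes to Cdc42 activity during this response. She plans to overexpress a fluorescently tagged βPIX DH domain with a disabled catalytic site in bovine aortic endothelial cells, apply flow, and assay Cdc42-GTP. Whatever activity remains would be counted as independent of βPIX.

This calculation assumes that the fragment blocks its endogenous counterpart, yet a disabled enzyme fragment can stimulate a pathway. In neuron-like PC12 cells, excess dead βPIX DH domain increases GTP-bound Cdc42. It probably does so by taking up myosin II that would otherwise inhibit native exchange factors. The increase is not established for endothelium, and laboratories differ in their findings, so the construct must be characterized in the cells at hand.

The essential comparison is with the fluorescent tag alone. Both cultures are transfected together, exposed to the same flow, and harvested at the same time. Active Cdc42 is expressed as a proportion of total Cdc42. Any reproducible departure from the tag value marks the fragment as a perturbation.

Association with myosin should also be compared. One suitable technique is to recover endogenous βPIX with an antibody that recognizes a region beyond the DH domain and probe for βPIX and myosin IIB. A fall in myosin per unit of βPIX indicates reduced association.

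The investigator should thus set aside the planned calculation, take the tag as her baseline, and handle the fragment as a possible activator until her measurements show otherwise.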